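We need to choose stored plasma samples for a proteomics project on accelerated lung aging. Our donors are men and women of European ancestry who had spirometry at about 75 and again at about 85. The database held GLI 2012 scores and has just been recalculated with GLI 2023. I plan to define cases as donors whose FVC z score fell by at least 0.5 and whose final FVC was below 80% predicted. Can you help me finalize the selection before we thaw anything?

First check whether the reference is creating some of your cases. GLI 2023 used one weight per ancestry group and sex, and apparently absorbed the European dominance of its oldest data as slower decline. Donors who simply follow the 2012 trajectory therefore drift downward in z score. At average height, its predicted FVC also exceeds the 2012 European value after about 78 in women and 91 in men. At 85, the switch typically lowers women's percentages and raises men's, so your protein hits could partly reflect sex.

Evaluate both equations for every donor and visit, and locate the crossovers by sex and height. Verify that new percent predicted equals old percent predicted × old prediction / new prediction. Compare expected yearly losses using 100 × [P(age) − P(age + 1)] / P(age), with P as predicted FVC.

Then select cases again under GLI 2012 Other, which retains the earlier trajectory without assigning ancestry. Prioritize donors who qualify under both it and GLI 2023, match controls on sex, age and height, and report both selections. Sparse elderly reference data leave the true healthy trajectory uncertain.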